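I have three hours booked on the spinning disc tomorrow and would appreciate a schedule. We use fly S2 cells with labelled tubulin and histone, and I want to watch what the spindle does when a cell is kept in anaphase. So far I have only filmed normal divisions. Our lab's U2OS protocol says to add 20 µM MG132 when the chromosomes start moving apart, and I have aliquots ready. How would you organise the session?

Change the moment of addition. Your U2OS protocol relies on a fast response, whereas S2 cells need a head start of around 30–60 minutes. Any cell already separating when you pipette will simply finish mitosis.

Spend the first half hour saving as many metaphase positions as you can revisit in five minutes. Don't hunt for cells on the verge of anaphase. Capture a drug-free round, then bring the dish straight to 20 µM MG132, write down the time and leave the drug there.

Cycle through every position for at least the next hour, even if the first cells exit normally. Your candidates are those entering anaphase about 30–60 minutes after addition. Anything still in metaphase after that will probably remain so.

Film the candidates for another hour, faster if needed, checking that chromatids stay separate and condensed and no nuclei form. Measure the midzone only before any return to a metaphase-like arrangement, and compare with your normal divisions.

The yield is unknown and the window approximate, so plot tomorrow's outcomes against time from dosing to onset.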